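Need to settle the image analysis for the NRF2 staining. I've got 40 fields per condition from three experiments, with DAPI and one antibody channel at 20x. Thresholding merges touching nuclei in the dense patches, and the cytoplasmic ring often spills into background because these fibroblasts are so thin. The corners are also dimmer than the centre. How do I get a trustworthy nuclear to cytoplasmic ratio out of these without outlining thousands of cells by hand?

I'd use CellProfiler with Cellpose for the nuclei, and measure a narrow cytoplasmic ring clipped to the cell.

Correct the shading first. Subtract the camera offset and divide each channel by a flat-field image, or by a heavily smoothed median of all fields from that experiment. Then subtract each field's cell-free background, since any left over pulls ratios towards one.

Run Cellpose on DAPI with your typical nuclear diameter, which should separate most touching nuclei. StarDist is a good alternative if you prefer Fiji. Exclude border, mitotic and condensed nuclei.

Shrink each nucleus by one or two pixels for measurement. Start the ring about two pixels outside the original outline and make it three pixels wide, where fibroblasts are thickest. Keep only pixels inside a permissive cell mask from the antibody channel, excluding neighbouring nuclei, and take the ratio of median intensities. Drop cells with too little ring left, checking that exclusions are similar across conditions.

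Inspect overlays on a few sparse and dense fields per condition, then freeze the settings. Summarise log ratios per experiment and do paired statistics with n = 3.

Report nuclear intensity too, because NRF2 activation raises its total level. If the cytoplasm is barely above background, make that your main readout, and add a whole-cell stain next time.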